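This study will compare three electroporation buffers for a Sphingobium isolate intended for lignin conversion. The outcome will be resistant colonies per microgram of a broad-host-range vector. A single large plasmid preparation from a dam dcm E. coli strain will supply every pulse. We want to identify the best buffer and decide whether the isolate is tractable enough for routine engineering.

The plasmid's source host will be chosen by experiment before any buffer is ranked. A single preparation keeps the buffers comparable, but an unsuitable one could put all three at zero and make the isolate look intractable. Methylation-deficient hosts are not always the better choice. In Methylotuvimicrobium alcaliphilum, a plasmid that transforms from Dam⁺ Dcm⁺ TOP10F stops giving colonies when it comes from Dam⁻ Dcm⁻ or Dcm⁻ strains. Our Sphingobium could show that preference, the reverse or neither.

We will purify the vector from TOP10F and from the dam dcm strain with the same kit. In each of three runs, one batch of cells in one buffer will be divided among 1 µg of TOP10F DNA, 1 µg of the other DNA and a no-DNA control. Pulse and recovery will be identical, and each suspension will be plated in full.

We will tabulate the paired counts, including zeros, and repeat any run with colonies on its control. If neither source leads, both will be carried forward. If one leads throughout, we will make the large preparation in that host.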